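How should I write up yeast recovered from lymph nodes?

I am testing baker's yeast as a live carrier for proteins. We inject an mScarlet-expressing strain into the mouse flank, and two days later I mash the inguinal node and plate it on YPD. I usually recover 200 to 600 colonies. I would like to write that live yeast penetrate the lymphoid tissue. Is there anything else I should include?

An excised node always brings along its capsule and bits of lymphatic vessel, and yeast lodged there will grow on YPD just as well as yeast from the interior. Washing and careful dissection are unlikely to clear them all. With bacteria, such outlying cells can account for hundreds of colonies. The evidence for that is narrow, and you will have to measure the effect for yeast.

Keep plating some mice to show viability. From others, fix nodes with the neighboring tissue attached and cut 10 µm frozen sections lengthwise at several depths. Cut plenty, since imaging a tenth of a sample holding 400 yeast should reveal only about 40.

Label with B220, CD3 and DAPI, then scan each section from edge to edge at about 40×, using mice given nonfluorescent yeast to judge background. Tally intact cells in four bins: surrounding tissue, capsule or subcapsular sinus, B-cell zone and T-cell zone. Give the tallies and the share in lymphocyte zones per mouse. If yeast appear only at the periphery, write that they drained to the node and that entry was not demonstrated on day two.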